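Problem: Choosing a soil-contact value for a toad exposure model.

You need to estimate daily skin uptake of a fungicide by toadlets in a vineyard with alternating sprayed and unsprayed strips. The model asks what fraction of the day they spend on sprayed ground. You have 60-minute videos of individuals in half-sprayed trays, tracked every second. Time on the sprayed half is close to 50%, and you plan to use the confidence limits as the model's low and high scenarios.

Solution: Measure a full day before filling in that value. Toads can divide their first hour evenly yet spend most of the day on clean ground, because some have not yet moved or chosen a resting place. Your confidence limits describe that hour alone and cannot bracket daily contact. Repeat for about 24 hours, with infrared light at night. Scoring every 15 minutes is enough, since duration matters far more than frame rate. Calculate treated time / (treated time + clean time) for each animal. Until then, mark the input as undetermined.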